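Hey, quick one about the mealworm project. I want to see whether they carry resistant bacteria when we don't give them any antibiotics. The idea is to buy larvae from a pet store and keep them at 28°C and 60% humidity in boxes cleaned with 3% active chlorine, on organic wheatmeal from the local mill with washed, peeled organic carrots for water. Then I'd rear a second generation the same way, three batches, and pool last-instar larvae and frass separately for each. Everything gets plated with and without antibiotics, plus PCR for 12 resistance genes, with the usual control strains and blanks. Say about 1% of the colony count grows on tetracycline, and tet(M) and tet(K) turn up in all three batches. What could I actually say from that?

Picture a bacterium in one of your second-generation larvae. It arrived from the parents, their frass or the food, and spends its days at 28°C in a stream of chewed wheat and carrot. Does it ever meet an antibiotic? Crops can take up residues from manure, even on organic farms, but these are typically around micrograms per kilogram or undetectable. Inhibiting susceptible bacteria takes roughly a milligram of tetracycline per litre. Selection can occur well below that, but little reaches grain or a peeled carrot, and some of what does is bound by food and minerals. Residues are therefore an unlikely explanation, and your claim is only that you administered no antibiotics.

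At harvest, our bacterium is released from the gut and diluted, while its relatives in the frass have been drying for days. Some die, and others could multiply if a wet homogenate waits on the bench, so plate promptly. That brief handling won't create tet genes. On the agar, the cell meets tetracycline, probably for the first time, and grows if it already has a defence. That could be an acquired gene or intrinsic tolerance, so the colonies needn't be the cells supplying your PCR signal, which can also come from dead bacteria.

You could say that mealworms from this source, reared into a second generation without added antibiotics, carried bacteria able to grow on tetracycline, at about 1% of the count culturable under your conditions, and that tet(M) and tet(K) were detected in all three batches. Report larvae and frass separately, with the tetracycline concentration. That answers your question, and it is a plausible result because these genes often persist without selection. It doesn't establish whether they came from the parents or the feed, or whether they are transferable. Testing the feed would help with origin, and identifying a few resistant colonies and running the PCR on them would link genes to organisms.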